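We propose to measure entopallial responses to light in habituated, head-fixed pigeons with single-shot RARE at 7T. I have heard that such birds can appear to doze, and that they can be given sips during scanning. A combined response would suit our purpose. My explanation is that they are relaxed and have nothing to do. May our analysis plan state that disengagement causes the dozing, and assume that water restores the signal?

**Assumptions.** Neither claim will be stated as fact. Habituated pigeons can close their eyes and appear asleep, but disengagement is only a possible reason, and water's benefit to alertness or signal is unproven. We can rely on drinking leaving head motion and temporal signal-to-noise much the same in this setup.

**Decision rule.** Light-only video will determine the design. If it shows dozing, we will withhold water overnight with ethical approval, pair each light with a sip and verify eye opening. Since regression cannot disentangle coincident events, we will fit one regressor and report it as light plus water.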